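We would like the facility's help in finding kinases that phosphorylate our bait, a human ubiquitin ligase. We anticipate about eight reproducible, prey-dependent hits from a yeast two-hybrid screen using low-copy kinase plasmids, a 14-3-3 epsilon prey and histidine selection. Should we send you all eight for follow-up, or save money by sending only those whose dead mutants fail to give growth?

The cheaper option assumes that whatever survives a block owes nothing to the blocked process. That fails when two sources feed one signal. Dopamine receptor currents in brain slices, for instance, partly persist after dopamine neurons are impaired, because norepinephrine fibres also drive them.

Your prey binds many kinases, so a dead enzyme can probably keep colonies growing by linking it to the ligase, even if the active enzyme also phosphorylates the ligase. You would never send us that candidate.

Send all eight, since dead-mutant growth leaves phosphorylation undecided. We will co-express the ligase in mammalian cells with each active kinase, its dead mutant or empty vector, and check expression. We will recommend those whose active form increases both normalized bait phosphorylation and 14-3-3 pull-down over both controls.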